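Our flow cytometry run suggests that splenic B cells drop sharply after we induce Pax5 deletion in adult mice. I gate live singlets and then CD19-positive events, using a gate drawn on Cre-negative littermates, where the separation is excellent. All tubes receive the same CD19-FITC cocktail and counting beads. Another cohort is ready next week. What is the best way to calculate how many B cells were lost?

Hold off on that calculation, because PAX5 activates Cd19. Cells that survive deletion can display less CD19 and slip out of your gate. Excellent separation in littermates establishes sensitivity only for normal expression, even with an identical cocktail.

First, reopen the mutant files and look for a shoulder between the negative and positive populations. Next week, use a brighter conjugate, such as PE, and titrate it on mutant cells, with a fluorescence-minus-one control to help place the boundary and T cells as an internal negative. Confirm that it resolves dim mutant B cells where some persist, for example soon after induction. Then use that stain and gate for both genotypes.

No conjugate will recover cells that have lost CD19 entirely, so add an independent identifier, ideally a permanent B-lineage reporter. B220 can help, although it is not exclusive to B cells and its level may also change.

Calculate absolute numbers from the beads and report CD19 fluorescence separately. For now, your result is a fall in detectable CD19-positive events.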